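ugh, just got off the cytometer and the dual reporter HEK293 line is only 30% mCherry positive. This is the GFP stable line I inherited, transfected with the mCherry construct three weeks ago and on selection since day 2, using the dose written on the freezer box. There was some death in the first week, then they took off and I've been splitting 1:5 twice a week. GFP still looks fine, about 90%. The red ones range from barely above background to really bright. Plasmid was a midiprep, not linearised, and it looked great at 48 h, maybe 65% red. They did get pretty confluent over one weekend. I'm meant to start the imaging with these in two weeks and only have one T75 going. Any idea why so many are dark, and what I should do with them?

Most likely the dark cells are resistant but don't express mCherry. Circular plasmid breaks randomly on integration, so the marker can survive without the reporter, and silencing adds to that. Weak selection is the other contender, given the modest death and confluent weekend. Check that the mCherry plasmid uses a different marker from the GFP line, since the freezer box dose may be for maintaining GFP.

I'd sort them, which should still fit your two weeks.

- Book the sorter now, freeze two or three vials at the next split and expand the rest.
- Collect at least 200,000 double positives, gating on moderate to bright red with GFP-only cells as the control. Recover them in a small well with 20% serum, then restore selection.
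- Meanwhile, plate the original GFP line sparsely at zero, one, two and four times your dose. Survival at your dose after 7 to 10 days means selection is inadequate, so use the lowest dose that kills everything. If they all die, a higher dose is unlikely to fix the pool.
- Recheck by flow before imaging and freeze early, because sorted pools drift.

Without a sorter, image just the double positives or transiently transfect the GFP line, since 65% is workable. Single-cell clones will be more uniform but need four to six weeks.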